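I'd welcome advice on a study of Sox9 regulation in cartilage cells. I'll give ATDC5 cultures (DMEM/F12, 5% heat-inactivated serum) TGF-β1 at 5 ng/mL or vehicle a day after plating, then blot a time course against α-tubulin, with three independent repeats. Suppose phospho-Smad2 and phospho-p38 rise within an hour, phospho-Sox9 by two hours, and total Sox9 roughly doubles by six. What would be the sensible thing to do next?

I start with the order of events: Smad2 and p38 are activated, then phospho-Sox9 rises, and then Sox9 accumulates. That fits phosphorylation stabilising the protein, but six hours is also ample time for new transcription, and timing alone cannot tell me which pathway is responsible.

Could the phospho-Sox9 rise simply reflect more Sox9? For that to explain it, total protein would have to rise by a similar factor by two hours. The doubling comes later, so this seems unlikely to be the whole story, and I can check the phospho-to-total ratio on the existing blots. I also wonder about TGF-β in the serum, but at 5% serum the active amount should be well below the added 5 ng/mL. It is present in the vehicle cultures too, and the clear phospho-Smad2 rise shows there is room to respond. Neither point gives me a reason to redo the time course.

So I would move on to asking which branch is needed. I would knock down Smad2/3 and, separately, p38α, alongside a non-targeting control, and include an ALK5 inhibitor such as SB431542 to confirm receptor dependence. With and without TGF-β1, I would read pathway activation at one hour, phospho-Sox9 at two and total Sox9 at six, checking that each intervention spares the other branch. If I used a p38 drug, I would choose a selective one and confirm that phospho-Smad2 is preserved, since SB203580 and SB202190 can inhibit ALK5 at commonly used doses. Alongside this, I would measure Sox9 mRNA over the same six hours. If it stays flat while protein doubles, a cycloheximide chase with and without TGF-β1 would test for slower degradation. If it rises enough to account for the protein, I would pursue regulation of the transcript first.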